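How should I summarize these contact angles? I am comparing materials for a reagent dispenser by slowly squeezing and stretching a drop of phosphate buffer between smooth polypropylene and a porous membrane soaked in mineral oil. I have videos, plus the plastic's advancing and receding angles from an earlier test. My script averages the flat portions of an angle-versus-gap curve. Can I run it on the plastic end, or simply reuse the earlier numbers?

Look at the complete curve first, because it may have no flat portions. Oil can travel over the drop to the plastic. If it only partly wets that surface, it can gather into a ridge that pins the contact line, so neither your earlier numbers nor an assumption of slipperiness would hold.

Plot angle and contact radius against gap for each end. The signature is a membrane end that slides at nearly constant angle, and a plastic end that barely moves while its angle traces a sloping loop. The range can be roughly double the dry one. In that case, report the loop and its extremes, without labelling them advancing and receding plateaus.

The evidence comes from silicone oil on methylated glass, and your pair could differ, especially if the plastic sustains a continuous oil film. To find out, estimate the oil's contact angle on the plastic and dye the oil to confirm transfer. Then grow and shrink a buffer drop there before and after oil reaches it. A widened range indicates ridge pinning.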